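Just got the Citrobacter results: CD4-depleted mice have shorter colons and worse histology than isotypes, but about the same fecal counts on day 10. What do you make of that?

The equal counts are plausible and don't suggest a failed experiment. Day 10 is around peak colonization in B6 mice, and the CD4 contribution to clearance usually shows over the following week or two. The worse pathology suggests that CD4 cells are already protecting the tissue, but I wouldn't yet call that independent of bacterial burden.

My first bet is poorer containment. CD4 cells supply IL-22 and help for IgG, and without them bacteria can reach deep crypts and spread while fecal counts look unchanged. The second possibility is loss of regulation, since anti-CD4 also removes Tregs, allowing more inflammation at the same burden. Anti-CD4 can hit CD4-positive ILC3s too, so be a little careful about attributing everything to T cells.

The quickest test uses your existing blocks. Stain for Citrobacter and rescore blind, separating hyperplasia, infiltrate and ulceration. Bacteria deep in crypts or beneath ulcers favor failed containment, while more inflammation with the same bacterial distribution favors lost regulation. If you froze tissue, measure Il22, Reg3g, Il17a, Ifng and Il10 by qPCR.

Next time, use eight to ten mice per group across several cages, and follow fecal counts every two or three days to day 21 or 28. Take a cohort around day 10 to 12 and plate washed distal colon, liver and spleen. Make sure your dilutions give countable colonies, since crowded plates hide differences. Include uninfected depleted mice for baseline colon length, maintain depletion with about 200 µg of GK1.5 twice weekly, and verify it in the colon with a noncompeting clone such as RM4-4. Weigh daily, because depleted mice can deteriorate in the second and third weeks.

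If tissue counts are higher, test rescue with IL-22-Fc. If they match as well, you have a reasonable case for impaired disease tolerance, and Tregs are the next place to look.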